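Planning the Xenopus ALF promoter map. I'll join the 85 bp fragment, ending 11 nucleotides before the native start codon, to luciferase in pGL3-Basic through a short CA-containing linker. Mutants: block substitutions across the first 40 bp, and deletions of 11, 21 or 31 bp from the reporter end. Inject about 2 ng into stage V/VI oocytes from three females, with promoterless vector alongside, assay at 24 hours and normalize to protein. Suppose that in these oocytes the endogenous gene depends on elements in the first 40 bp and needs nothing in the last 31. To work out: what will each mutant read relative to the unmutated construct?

The deletions leave 74, 64 and 54 bp of promoter. All retain the first 40 bp, with at least 14 bp to spare, and luciferase supplies its own start codon. The substitutions are the only changes that touch sequence the gene needs.

Could the CA in the linker create an artificial start site, making the deletions look as though they remove a real element? For that, much of the signal would have to depend on that particular junction. A CA occurs roughly once every 16 bp by chance and is a weak signal by itself, so the insert and vector already offer alternatives. The linker also stays in every construct, and the substitutions lie at least 45 bp from it. If shortening the fragment moves initiation into the linker or nearby vector sequence, the transcript will still encode luciferase and still depend on the upstream elements. The junction is unlikely to change the pattern.

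Absolute activity will vary between females, so I will express each mutant relative to the unmutated construct within each batch, with promoterless vector defining background.

Substitutions that hit the required elements should read well below the unmutated construct, with the most damaging approaching background, while any blocks falling between elements should stay near normal. The 11, 21 and 31 bp deletions should all read roughly the same as the unmutated construct and well above promoterless vector.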